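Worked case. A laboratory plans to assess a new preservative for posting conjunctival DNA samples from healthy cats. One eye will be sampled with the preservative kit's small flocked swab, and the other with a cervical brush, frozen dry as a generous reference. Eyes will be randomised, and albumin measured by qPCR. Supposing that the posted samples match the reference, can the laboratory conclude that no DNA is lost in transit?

Variation between cats might seem troublesome, but each animal supplies its own reference.

Consider instead why the reference is thought generous: its collector is the more abrasive. What a collector delivers is the product of contact, detachment, retention and release. Superiority in one factor does not fix the product, and a benchmark that is unexpectedly low flatters whatever is compared with it.

In this design the brush sets the benchmark, and the posted swab probably starts well above it. With both stored dry and frozen, a flocked swab recovers some five times as much host DNA from healthy cat conjunctiva as a cervical brush. The likely explanation, still unproven, is closer fit and better pickup and release. A preservative that lost four fifths of the DNA could thus appear perfect.

The conclusion does not follow, and the reference must change. Use the same flocked swab in both eyes, place both in preservative, and extract one immediately while the other is posted. Keep the randomisation, run albumin in duplicate with a standard curve, and calculate posted minus immediate Ct for each cat. Report the mean with its confidence interval, reading one extra cycle as about half the DNA lost.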